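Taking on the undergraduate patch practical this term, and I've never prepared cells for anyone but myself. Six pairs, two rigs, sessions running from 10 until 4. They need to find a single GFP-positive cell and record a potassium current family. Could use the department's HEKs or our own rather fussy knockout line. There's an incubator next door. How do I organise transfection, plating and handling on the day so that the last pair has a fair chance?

Use the department's HEKs, and give every pair fresh coverslips from the incubator. Their small native potassium currents will be dwarfed by a good expresser such as Kv2.1.

Two days before, transfect two or three 35 mm dishes at about 70% confluence, each with roughly 0.5 µg of channel plasmid and 0.1 µg of GFP. Rehearse the week before, and reduce the channel DNA if currents exceed a few nanoamps.

The afternoon before, replate gently onto 12 mm poly-lysine coverslips at two densities, around 5,000 and 10,000 cells each. Make four per pair plus spares, about 30 altogether, with a separate dish for each pair so that the last cells stay undisturbed. If overnight cells prove too flat or paired up in rehearsal, replate two to three hours before each slot instead.

Run three two-hour slots, at 10, 12 and 2. Fetch one coverslip at a time, replace it after 30 to 45 minutes, and have students choose moderately green, isolated cells with the shutter closed between looks. Between slots, rinse the chambers and put out fresh internal solution and pipettes of 3 to 5 MΩ.

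Preload a protocol holding at -80 mV and stepping to +60 mV in 10 mV increments. Keep a model cell and your rehearsal recordings handy, so everyone leaves with something to analyse.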